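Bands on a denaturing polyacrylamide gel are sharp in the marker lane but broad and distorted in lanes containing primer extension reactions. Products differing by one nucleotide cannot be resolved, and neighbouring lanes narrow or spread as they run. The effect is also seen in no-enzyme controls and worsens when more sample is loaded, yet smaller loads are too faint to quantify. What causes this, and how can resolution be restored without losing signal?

Salt in the reaction buffer is the likeliest cause. Salty samples distort the local electric field, which explains the uneven lane widths, the load dependence and the affected no-enzyme controls. To confirm it, run the marker with and without an equivalent amount of reaction buffer.

1. Desalt and concentrate the samples. Add sodium acetate to 0.3 M, 10 to 20 µg of glycogen and three volumes of ethanol. Chill for an hour, spin at full speed for 30 minutes, wash with cold 80% ethanol, and dissolve in 5 µL of formamide loading buffer. An oligo cleanup column is quicker, provided it retains your shortest products.
2. For future reactions, reduce the salt as far as the enzyme allows, or increase the labelled fraction of primer so that 1 to 2 µL gives enough signal.
3. If the reactions contain much glycerol, reduce it or use a taurine-based running buffer, because glycerol complexes with the borate in TBE and distorts bands. Precipitation also removes it.

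Pre-run the gel to about 50 °C, heat samples at 95 °C for three minutes, and flush urea from the wells immediately before loading. Use equal volumes of matching buffer in every lane, including the marker and empty flanking wells, to keep the lanes straight.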